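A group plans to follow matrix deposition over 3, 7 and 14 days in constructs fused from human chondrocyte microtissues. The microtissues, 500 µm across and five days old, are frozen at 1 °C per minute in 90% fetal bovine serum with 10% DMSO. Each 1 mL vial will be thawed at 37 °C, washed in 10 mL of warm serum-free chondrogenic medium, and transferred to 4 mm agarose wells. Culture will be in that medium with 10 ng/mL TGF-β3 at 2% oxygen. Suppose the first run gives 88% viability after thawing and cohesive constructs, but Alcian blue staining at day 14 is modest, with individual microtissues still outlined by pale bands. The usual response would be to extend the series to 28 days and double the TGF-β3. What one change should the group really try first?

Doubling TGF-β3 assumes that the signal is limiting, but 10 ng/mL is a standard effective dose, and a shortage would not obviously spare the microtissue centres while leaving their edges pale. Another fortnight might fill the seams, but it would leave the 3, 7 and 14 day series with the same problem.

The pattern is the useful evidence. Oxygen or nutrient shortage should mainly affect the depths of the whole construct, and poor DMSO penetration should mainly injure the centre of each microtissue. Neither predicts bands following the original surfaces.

Could all the dead cells be sitting on those surfaces? In a sphere of radius 250 µm, the outer 10 µm holds 1 minus 0.96 cubed of the volume, or about 12%. With evenly spread cells, a completely dead outer layer would therefore still score 88% viable. The count cannot say where the deaths occurred, but it offers no reassurance about the cells that must build the joints.

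Geometry does not identify what would kill them. A candidate has been found experimentally in frozen cartilage microtissues. Moving them directly from serum-rich freezing medium into serum-free medium can kill surface cells, leaving seams poor in glycosaminoglycan that do not remodel over two weeks. A sudden fall in oncotic pressure is suspected, though the evidence is limited.

The group should first replace the single wash with one that removes DMSO before protein. Each vial should be washed in 10 mL of warm, DMSO-free 90% serum, held for five minutes in 50% serum and five minutes in 10%, and only then washed into serum-free medium. Confocal live/dead images of microtissues given the old and new washes will show whether the surfaces have been spared, and staining both at day 14 will show whether the bands go. Neither extra time nor extra growth factor is the place to start.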